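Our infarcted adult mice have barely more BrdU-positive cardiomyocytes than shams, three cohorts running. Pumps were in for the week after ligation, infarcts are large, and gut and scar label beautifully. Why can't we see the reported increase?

Most likely your pumps stopped too early. After permanent ligation, myocyte DNA synthesis can peak around days 12 to 15, with first-week labeling catching a tenth as much or less. Your gut and scar labeling show that delivery and detection work, but those cells are already cycling in week one. Timing may vary, so compare your window, strain and age with the report you're following.

Dilution could also contribute. Adult mouse cardiomyocytes rarely enter S phase even at the peak, and the increase is concentrated in and beside the scar. Score surviving myocytes inside the scar, those within about 200 µm of it, and remote muscle separately. At 0.1% labeling, 2,000 nuclei yield only two positives, so aim for 10,000 per heart across several levels.

Next, look at your sham rate. If it is well above roughly 0.1% for a week, miscounted nonmyocytes may be masking the difference. Restain with PCM1 and WGA and confirm positives blind in confocal stacks. Acid denaturation can damage these stains, so try DNase or heat retrieval for BrdU.

I'd recount existing tissue, then label a fourth cohort from days 7 to 21, or pilot staggered four-day windows to locate your peak. Include BrdU-labeled neonatal heart as a myocyte positive control. If the border zone still matches sham, report that with a confidence interval, as some higher published figures probably include misidentified interstitial nuclei. Your three cohorts put a useful limit on the first-week response only.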